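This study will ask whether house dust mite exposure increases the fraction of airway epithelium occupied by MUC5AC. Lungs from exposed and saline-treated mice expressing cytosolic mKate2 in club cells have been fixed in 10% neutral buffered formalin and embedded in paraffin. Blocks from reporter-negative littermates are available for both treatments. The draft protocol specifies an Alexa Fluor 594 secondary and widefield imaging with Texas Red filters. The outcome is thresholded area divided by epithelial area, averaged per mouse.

Area values arise by counting every sufficiently bright pixel, whichever molecule lit it. In these lungs that may be mKate2, whose own fluorescence can persist in dewaxed paraffin sections without retrieval or immunostaining. Texas Red filters accept both mKate2 (excitation/emission near 588/633 nm) and Alexa Fluor 594 (590/617 nm).

Apart from autofluorescence, the draft would therefore measure MUC5AC area plus above-threshold reporter area, minus the area they share. If mucin covered 8% of the epithelium and bright reporter covered a separate 32%, it would report 40%. We will reserve that channel for mKate2 and amend the protocol.

1. Before dyes are ordered, reporter-positive sections will be dewaxed, rehydrated, mounted with DAPI alone and imaged in all candidate channels.
2. Littermate sections will receive the same processing, exposure and display scaling. Comparisons will be made within each treatment, since inflammation can change background. Filled club cells seen only in carriers will be read as surviving reporter.
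3. MUC5AC will be detected with Alexa Fluor 647 under excitation near 640 nm, subject to a bleed-through check on reporter-only sections. Alexa Fluor 488 may substitute if green autofluorescence permits.
4. Thresholds will be fixed from the controls before groups are compared. Reporter-only sections must score close to zero in the mucin channel. Staining specificity will be verified in the littermates.
5. Any slide already stained with Alexa Fluor 594 will be replaced. Stricter thresholds cannot distinguish sources of similar intensity, and excluding club cells risks excluding mucin.
6. Reporter images from DAPI-only sections will be compared with adjacent periodic acid-Schiff sections to relate expressing cells to mucus.

Support for survival in airway is qualitative, with the retained fraction unknown and interference predicted from spectra. Low expression, extended fixation or heat retrieval could weaken the signal, so controls will also accompany the final staining run.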